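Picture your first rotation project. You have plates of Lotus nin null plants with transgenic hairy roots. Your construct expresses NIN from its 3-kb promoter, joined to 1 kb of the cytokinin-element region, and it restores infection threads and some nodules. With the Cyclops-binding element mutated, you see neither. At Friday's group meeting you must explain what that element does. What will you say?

Say that you need to repeat both constructs with about 5 kb of enhancer: the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. Your short fragment barely supports nodulation, which exaggerates the mutation's effect. With the longer one and an intact promoter, expect infected nodules on roughly twice as many root systems. With the mutation, expect root hair threads to disappear while nodules still form. Score threads, total nodules and infected nodules separately. And before calling the element indispensable even for infection, test it at the native locus.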